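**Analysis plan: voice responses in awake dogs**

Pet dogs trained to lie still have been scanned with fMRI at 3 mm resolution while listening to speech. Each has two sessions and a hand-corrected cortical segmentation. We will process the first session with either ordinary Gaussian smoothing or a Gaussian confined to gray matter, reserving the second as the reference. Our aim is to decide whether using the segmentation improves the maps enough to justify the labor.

Convention would compare the filters at equal width, but masking thin cortex leaves fewer voxels to average, so the masked filter could win just by being gentler. We will therefore pass repeated unit-variance white noise through each dog's pipelines and calculate N = 1/output variance per voxel. We will narrow the ordinary Gaussian until its median gray matter N matches the masked filter's, checking this approximate match against real residual variance. Both will be scored alongside unsmoothed data. We will credit masking with improving the maps only if it beats both controls.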